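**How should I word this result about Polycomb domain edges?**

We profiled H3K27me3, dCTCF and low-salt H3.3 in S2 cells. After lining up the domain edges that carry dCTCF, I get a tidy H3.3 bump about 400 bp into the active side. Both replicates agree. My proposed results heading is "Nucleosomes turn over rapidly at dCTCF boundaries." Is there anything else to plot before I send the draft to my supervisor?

**Best answer**

Change the heading to "H3.3 is enriched at dCTCF boundaries." Even "suggests rapid turnover" probably has the direction backward. At this class of site, existing metabolic labeling data (CATCH-IT) put turnover below that of nearby chromatin, despite the H3.3 peak. Mention this, noting that it rests on averages from one cell line. H3.3 levels depend on both variant choice and residence time, so matching replicates cannot resolve the question.

To test it yourself, obtain CATCH-IT and nucleosome density profiles for S2 cells. Keep edges with dCTCF within 1 kb as their own group, with the active side always facing the same way. Plot all three signals, compare the position of your bump with its flanks, and let the labeling decide the direction. Check that any dip survives accounting for occupancy, since these positions also hold fewer nucleosomes.

Make the same plots for GAGA factor sites, where H3.3 and labeling should both rise, and for dCTCF sites away from boundaries, which should lack the mismatch.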